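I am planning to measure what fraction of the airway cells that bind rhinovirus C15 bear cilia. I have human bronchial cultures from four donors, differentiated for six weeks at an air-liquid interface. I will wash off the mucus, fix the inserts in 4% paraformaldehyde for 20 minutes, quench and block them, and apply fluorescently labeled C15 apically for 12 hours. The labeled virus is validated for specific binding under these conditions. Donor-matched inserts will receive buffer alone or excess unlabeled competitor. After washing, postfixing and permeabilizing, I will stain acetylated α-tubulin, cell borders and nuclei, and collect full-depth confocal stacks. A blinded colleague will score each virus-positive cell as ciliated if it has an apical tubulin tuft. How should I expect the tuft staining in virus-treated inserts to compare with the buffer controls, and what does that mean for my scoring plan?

The order of your steps matters a great deal here. In living airway cultures, rhinovirus can damage ciliated cells and cause them to be shed, and twelve hours would allow infection to get under way. You might then score a cell as nonciliated because the virus had destroyed its tuft, though results on such tuft loss differ between labs. Your cells, however, are fixed before they meet the virus. They cannot support replication, retract their cilia or be actively extruded, so that route to an undercount is closed. Any wear from the long incubation and washes should affect the buffer inserts equally.

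Could bound virus hide the tuft from your antibody? The virus attaches to the outside of the membrane, whereas acetylated tubulin lies inside the cilium, so they do not compete for a site. You also permeabilize before staining, and a tuft contains a great many cilia rich in the epitope. Even a dense coat of particles would be unlikely to make it disappear. Postfixation might dim the staining somewhat, but the controls receive that too, and your score only requires a tuft to be recognizable.

Assigning signal to the right cell deserves a thought, because cilia can lean over their neighbors. Full-depth stacks with stained borders let your colleague follow a tuft down to its cell, which should leave few ambiguous cases. Virus stuck in residual mucus could also mislead, but you wash the mucus off, the binding is validated under these conditions, and the competitor inserts will show what nonspecific signal remains.

I would therefore expect tufts in the virus-treated inserts to match the donor-matched buffer controls in frequency and appearance, apart from ordinary variation between inserts. I am quite confident of that, and your existing images will show if I am wrong. Donors may differ considerably in how ciliated their cultures are, but matching keeps that out of the comparison. A virus-positive cell without a tuft can reasonably be counted as nonciliated, so go ahead with the scoring plan as you have written it.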